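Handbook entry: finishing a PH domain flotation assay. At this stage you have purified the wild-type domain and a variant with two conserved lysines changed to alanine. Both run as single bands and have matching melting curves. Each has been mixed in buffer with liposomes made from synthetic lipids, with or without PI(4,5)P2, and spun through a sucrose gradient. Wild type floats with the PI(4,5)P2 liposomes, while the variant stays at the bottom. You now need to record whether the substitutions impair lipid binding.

A hasty write-up could call the variant completely inactive when it merely binds too weakly to float, so quantify the gel first. The ordinary interpretation, impaired lipid binding, is sound.

1. Check what was on the membrane. In cells, a double substitution can remove both lipid binding and association with a recruiting protein, and single mutants with partner assays are needed to tell these apart. These tubes hold one purified protein and synthetic lipids, so there is no partner to lose. Continue with the double mutant.
2. Divide the protein in the top fraction by the total recovered. This corrects for differences in input.
3. Subtract the value for liposomes lacking PI(4,5)P2, which accounts for background sticking.
4. Confirm that similar amounts of lipid floated in each tube, because poor liposome recovery mimics weak binding.
5. Repeat with fresh preparations to establish the variation, then report that the substitutions impair binding to PI(4,5)P2 bilayers. Include the melting curves, since they argue against gross misfolding.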